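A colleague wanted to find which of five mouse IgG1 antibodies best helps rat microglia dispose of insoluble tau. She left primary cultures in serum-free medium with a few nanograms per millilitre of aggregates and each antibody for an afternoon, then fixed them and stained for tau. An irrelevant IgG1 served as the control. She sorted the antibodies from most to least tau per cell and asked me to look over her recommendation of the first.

That recommendation could select the poorest clearer. Staining shows uptake minus degradation, and Fcγ receptor engagement speeds degradation. In mouse microglia, effective IgG1 can roughly halve staining, while preventing receptor binding can double it. She should divide each antibody's background-corrected tau spot area per viable cell by the control's, then rank by one minus that ratio. Evidence is narrow and may not transfer to rat cells, so she must establish the direction first. Tau should rebound with an effectorless variant or lysosomal inhibition, testing the inhibitor on tau alone too.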